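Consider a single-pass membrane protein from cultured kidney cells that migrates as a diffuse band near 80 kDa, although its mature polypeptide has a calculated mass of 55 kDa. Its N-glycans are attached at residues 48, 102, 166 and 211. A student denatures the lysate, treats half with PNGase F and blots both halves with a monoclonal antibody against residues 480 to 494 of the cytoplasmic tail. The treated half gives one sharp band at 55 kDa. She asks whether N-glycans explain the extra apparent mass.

Before reading such a blot, compare the position of the epitope with those of the glycans. PNGase F turns each glycosylated asparagine into aspartate. When an occupied site lies within or beside a monoclonal antibody's epitope, digestion can weaken or erase the signal even though the protein remains.

Here the nearest glycan is more than 250 residues from the epitope, which lies in the cytoplasmic tail, a region that does not receive N-glycans. The enzyme leaves this stretch unchanged, and the blot can be read in the ordinary way.

Estimate each band's mass from the ladder, subtract the treated value from the untreated value, and compare the treated value with the calculated mass. The shift is 80 minus 55, or about 25 kDa, and the product runs where the bare polypeptide should. A single sharp band with no intermediates is consistent with complete digestion. The student can conclude that N-glycans account for essentially all the excess apparent mass, remembering that gel mobility gives only a rough measure of actual carbohydrate mass.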